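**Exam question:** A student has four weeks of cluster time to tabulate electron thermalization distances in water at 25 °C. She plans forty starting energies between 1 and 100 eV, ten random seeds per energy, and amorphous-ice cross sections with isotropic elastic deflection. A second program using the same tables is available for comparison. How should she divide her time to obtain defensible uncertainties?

**Model answer:** Every planned run shares an input borrowed from another phase. Repetition reveals only errors that vary between runs, so any mismatch in a common input survives averaging and appears equally in programs that share it.

The input at issue is ice elastic scattering. Even properly used as momentum transfer, it can deflect electrons too weakly for the liquid, for reasons still unknown. Her seeds and programs could agree closely on distances that are severalfold too long, particularly below 20 eV, and she would mistake precision for accuracy.

Findings vary among laboratories, so she should spend the first week or so checking. She should install liquid-derived elastic mean free paths with their matching angular distributions, and test both versions against photoinjection distances below 2.5 eV and the radiolysis root-mean-square separation, about 7–8 nm, at 8–14 eV. Both tests are needed, because rescaled ice values can pass one and fail elsewhere. Two weeks can then go to production with the liquid model, if it passes, and the last to varying the low-energy extrapolations of its elastic and vibrational cross sections.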